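Can a preparation step be done too thoroughly? Frozen shrimp digestive gland releases its nuclei simply by thawing in buffer. Adding the customary detergent can ruin them, probably because it attacks nuclei that are already exposed, and the poor yield then looks like a need for harsher treatment.

Tomato leaves carrying inducible regeneration genes make masses of stalled embryos when inducer fills the medium, possibly through competition or excessive expression. One small bead of inducer gives fewer, but these can become plants. In both cases, treatment beyond what the job requires costs usable product.

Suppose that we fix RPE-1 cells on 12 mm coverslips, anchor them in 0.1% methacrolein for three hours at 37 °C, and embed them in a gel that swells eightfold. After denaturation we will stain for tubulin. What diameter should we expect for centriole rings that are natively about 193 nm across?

Multiplication suggests about 1,550 nm, but this plan also applies a generous treatment with no milder comparison, and useful output often falls once such a step overshoots. Here the treatment is anchoring, and the product is a centriole that swells with its gel. Hours in methacrolein restrict that swelling, probably by overfixation. Expect roughly fivefold expansion and rings under 1,000 nm, which would be misreported as about 120 nm natively.

The optimum is only 7–10 minutes. Rings come out about 15% smaller at 20 minutes and a third smaller at three hours.

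1. Anchor in 0.1% methacrolein at 37 °C for 7–10 minutes, separately from gelation.
2. Remove it promptly and wash three times in PBS, five minutes each.
3. Measure about 20 end-on rings, divide their mean diameter by 193 nm, and confirm that this matches the measured gel factor.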